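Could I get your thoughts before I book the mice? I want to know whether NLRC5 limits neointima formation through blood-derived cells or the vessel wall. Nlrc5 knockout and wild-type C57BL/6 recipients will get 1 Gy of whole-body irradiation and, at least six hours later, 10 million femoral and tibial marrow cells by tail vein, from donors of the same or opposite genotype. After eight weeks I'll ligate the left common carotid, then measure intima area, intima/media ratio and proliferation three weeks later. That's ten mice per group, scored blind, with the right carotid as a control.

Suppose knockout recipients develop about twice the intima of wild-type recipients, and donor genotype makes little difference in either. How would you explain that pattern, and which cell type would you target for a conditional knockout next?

A phenotype that follows the recipient would normally point me to the vessel wall, but that inference requires the blood to have become donor-derived, so I need to look at the conditioning. Marrow ablation in C57BL/6 mice usually takes about 9 to 11 Gy. At 1 Gy, much of the host stem cell pool survives and recovers. Ten million donor cells are only a few percent of a mouse's original marrow, and although they gain some advantage from being unirradiated, I'd roughly expect a few percent to perhaps a quarter of leukocytes to be donor-derived. Waiting eight weeks won't turn that into replacement.

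Is that enough to change the interpretation? I think it is. A knockout given wild-type marrow would still have mostly knockout blood, and a wild-type mouse given knockout marrow would still have mostly wild-type blood. Intima would then follow recipient genotype whether NLRC5 acts in leukocytes or in the wall. The mice would look healthy, and the right carotid wouldn't reveal the problem.

I also wonder about rejection, because NLRC5 drives MHC class I expression and surviving wild-type NK cells could remove some knockout cells. The loss of class I is partial, so I regard this as secondary, although it could further reduce engraftment in that direction.

I'd read the pattern as showing that NLRC5 limits neointima, with the missing donor effect most likely reflecting a transplant that barely changed the blood. It wouldn't justify choosing any cell type yet. Before booking, I'd check whether 1 Gy is a slip for 10 Gy, and use a facility-validated ablative dose, such as two doses of about 5 Gy. I'd use CD45.1/CD45.2 marking to confirm roughly 90% or greater donor chimerism, including myeloid cells, before ligation. If the phenotype still follows the recipient, I'd target smooth muscle first, for example with Myh11-CreERT2, and endothelium next.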